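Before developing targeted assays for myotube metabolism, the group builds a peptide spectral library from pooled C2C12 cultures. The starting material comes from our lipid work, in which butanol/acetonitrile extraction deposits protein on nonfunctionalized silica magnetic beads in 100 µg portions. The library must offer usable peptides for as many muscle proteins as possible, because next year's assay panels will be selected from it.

1. Settle the digestion before acquiring spectra, because gaps in the library carry into every panel. Leaving these beads overnight with conventional trypsin at room temperature sacrifices roughly one protein identification in four or five.
2. Disperse each portion in 100 µL of rapid digestion buffer, including 5 mM TCEP and 20 mM chloroacetamide so that cysteines are reduced and blocked.
3. Supply 10 µg of rapid trypsin and agitate for 40 minutes at 60 °C and 1,000 rpm. This combination provides the extra depth, and it requires the heat-stable enzyme.
4. Separate the digest from the beads, add 50 µL of 2.5% trifluoroacetic acid to end the reaction, and desalt.
5. Never choose the preparation by its percentage of fully cleaved peptides alone. Unreleased protein is excluded from that percentage, so it can favor the smallest library.
6. Confirm the gain locally, since its generality is uncertain. Run about four equal-input replicates of each digest, compare identifications, coverage and precision, and retain the winner for the assays so that their peptides match the library.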